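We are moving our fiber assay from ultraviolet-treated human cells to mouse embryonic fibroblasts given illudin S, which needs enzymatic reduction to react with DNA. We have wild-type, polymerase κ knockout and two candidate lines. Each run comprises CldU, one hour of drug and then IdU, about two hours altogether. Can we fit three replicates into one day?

Before booking, notice that your timetable comes from a fast-acting treatment and is being applied to an unfamiliar, possibly slower one. A response that has yet to arrive gets recorded as missing, however often you replicate it. Mouse stem-cell models of the blood-brain barrier likewise seem leaky on the two-day human schedule, although they seal in a week.

Your IdU pulse may similarly precede most fork slowing, making defective candidates look normal. In mouse cells that is a suspicion, since activation capacity varies.

In human fibroblasts, illudin S's effect develops for hours after washout, probably because adducts form slowly. So spend the first day piloting drug-free gaps of zero, one and three hours before IdU, with CldU always before treatment. Choose the shortest that clearly separates knockout from wild type, comparing median lengths even though the tracks won't join. Provisionally budget five hours plus washes per run, with matched vehicle controls, and put the replicates on separate days.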